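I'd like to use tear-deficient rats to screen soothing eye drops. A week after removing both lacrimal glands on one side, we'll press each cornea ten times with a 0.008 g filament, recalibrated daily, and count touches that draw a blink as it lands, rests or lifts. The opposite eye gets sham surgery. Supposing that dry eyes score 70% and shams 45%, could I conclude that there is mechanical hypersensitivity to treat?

Most people would ask whether so fine a filament holds its force, but daily calibration covers that. My concern is that one number covers responses to different events. When the parts of a total move independently, a rise in one can bury a fall in another. Melon growers' early and late sprouts, for instance, can respond differently to salt, so mixing the harvests blurs what either does.

Your parts are blinks under pressure and blinks on release. One week after excision, rat eyes can blink less than shams during pressure, yet so often on release that the total exceeds sham. Your 70% could be 20% plus 50%, and you would be screening drops against supposed hypersensitivity in eyes that respond less to pressure.

So film the tip and lids, and mark contact and lift-off. Use the percentage of presses with a blink beginning between those frames as your sensitivity score. Report release-only and combined percentages beside it, without calling release blinks pain, since their cause is unknown.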